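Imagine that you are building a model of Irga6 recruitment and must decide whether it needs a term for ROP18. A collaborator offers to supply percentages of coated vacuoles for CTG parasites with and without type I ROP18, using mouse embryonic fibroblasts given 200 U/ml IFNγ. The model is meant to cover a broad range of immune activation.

**Would equal percentages justify omitting the term?**

No. That dose hides ROP18's effect in this system, where the Irga6 decrease emerges only under roughly 3 U/ml.

**Why are percentages a poor input?**

A thinly coated vacuole counts the same as a heavily coated one, so they can understate the loss.

**What should you request?**

Ask for intensities from about 40 vacuoles per condition, plus percentages, at 0.3 and 200 U/ml, with kinase-dead and empty-vector CTG controls. Decide on the term from the 0.3 U/ml intensities.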